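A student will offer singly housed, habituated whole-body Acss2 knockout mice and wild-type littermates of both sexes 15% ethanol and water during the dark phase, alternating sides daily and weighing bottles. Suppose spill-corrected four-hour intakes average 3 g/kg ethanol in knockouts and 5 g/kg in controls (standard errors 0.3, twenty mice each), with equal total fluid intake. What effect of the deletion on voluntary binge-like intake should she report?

Let's turn the doses into volumes. At about 0.12 g ethanol per ml, a 25 g control drinks roughly 1.05 ml and a knockout 0.65 ml. That 0.4 ml gap is readily weighed, spill is corrected, and equal total fluid argues against a general drinking deficit.

Could altered sweet taste make the ethanol less palatable? We would need a sizeable sensory defect to lose 40% of intake. The solution is unsweetened, and ACSS2 converts acetate to acetyl-CoA, giving us no particular reason to expect one. Saccharin and quinine tests could address mechanism, but the intake difference would stand either way.

We can also set drinking against clearance. Mice eliminate roughly 0.6 to 1 g/kg per hour, while controls average 1.25 and knockouts 0.75. Controls could plausibly reach binge concentrations, especially if they drink early, though confirming that takes blood samples.

She should report that whole-body Acss2 deletion reduced voluntary binge-like ethanol intake by about 40%, from 5 to 3 g/kg per four hours, with lower ethanol preference and unchanged total fluid intake. The difference is 2 g/kg, with a 95% confidence interval of roughly 1.1 to 2.9.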